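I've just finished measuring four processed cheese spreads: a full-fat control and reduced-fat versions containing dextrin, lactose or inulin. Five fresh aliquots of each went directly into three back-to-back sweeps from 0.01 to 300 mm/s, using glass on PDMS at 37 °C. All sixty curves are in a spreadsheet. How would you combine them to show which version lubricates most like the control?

Each trio of curves comes from one aliquot being rubbed repeatedly, which apparently breaks the emulsion and leaves friction-lowering fat on the contact. The effect varies by formulation, so later sweeps could make your substitutes look deceptively similar.

For each spread, average the five first sweeps at every speed, add standard deviations, and compare that Stribeck curve with the control's. Give sweeps two and three their own averages, reading a shrinking low-speed peak as possible shear instability. The film explanation remains unconfirmed, so inspect rubbed and unrubbed cheese for merged droplets.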